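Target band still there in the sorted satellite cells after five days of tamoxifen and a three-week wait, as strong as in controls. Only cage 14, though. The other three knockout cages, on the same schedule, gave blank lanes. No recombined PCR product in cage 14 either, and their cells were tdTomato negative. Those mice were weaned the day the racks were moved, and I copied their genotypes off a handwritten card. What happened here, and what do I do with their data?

Cage 14 most likely has no Cre, because I copied the wrong genotypes or the cards were swapped during the rack move. With protein intact, no recombined product and no tdTomato, nothing recombined at either locus. The other possibility is that this cage missed its tamoxifen or got a bad preparation.

To sort it out, I'll do the following.

1. Regenotype each mouse for Cre, the floxed allele and the reporter, using fresh tissue or leftover sorted-cell DNA, with known positive, negative and water controls.
2. Check ear marks, sex and birth dates against the breeding records. I should also genotype the other cages weaned that day, since a swap could have put real knockouts among my controls.
3. If all three alleles are right, check the dosing log and whether this cage shared a tamoxifen batch with the other three. Any remaining mice can get a fresh five-day course and be analyzed as a separate cohort. Red cells after that would point to failed dosing.

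Their data come out of the knockout group either way. If they are Cre-negative floxed mice that received tamoxifen and match my control definition, I can reassign them, record why and check that the conclusions hold without them. If they were underdosed or I can't establish their identity, I'll exclude them. The same recombination criterion has to apply to every animal, regardless of phenotype.

From now on, I'll save tissue at harvest and confirm genotypes before analysis.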